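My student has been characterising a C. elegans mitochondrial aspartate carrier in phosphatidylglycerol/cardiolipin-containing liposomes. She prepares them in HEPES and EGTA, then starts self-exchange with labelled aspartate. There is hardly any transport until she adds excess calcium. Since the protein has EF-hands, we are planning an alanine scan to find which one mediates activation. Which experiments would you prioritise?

Postpone the scan until you know the activation belongs to the protein. With little salt and no divalent cations, those anionic membranes may be unable to support uptake, and calcium could simply be restoring them.

Have her reconstitute again with 5 mM EGTA and about 3 mM ultrapure MgCl₂, retaining magnesium through columns and washes. She should then compare 5 mM EGTA with and without about 6 mM CaCl₂, setting both to pH 7.4 and about 1.5 mM free Mg²⁺. The calcium-free mixture needs extra magnesium to cover the bound portion, calculated as total EGTA × free/(Kd + free) with the apparent Kd for her conditions.

Alongside, run a truncation lacking all the EF-hands. If that is silent without calcium, increase magnesium until its rate levels off. Add one folded mutant with the calcium ligands replaced by alanine, and normalise initial rates to incorporated protein. The scan is worthwhile only if the wild type alone still responds.

The membrane explanation is inferred from work on a single carrier, so check leakage before asserting it.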